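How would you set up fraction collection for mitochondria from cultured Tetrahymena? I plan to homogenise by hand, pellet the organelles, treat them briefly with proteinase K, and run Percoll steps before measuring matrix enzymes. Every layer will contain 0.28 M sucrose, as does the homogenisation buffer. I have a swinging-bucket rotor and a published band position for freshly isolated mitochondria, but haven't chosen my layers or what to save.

People usually worry about osmotic shrinkage in gradients, but your matched sucrose concentration takes care of that.

I'd be more careful about borrowing a band position when your protocol adds a step that cleans the particle's exterior. The published position may describe an organelle plus adhering debris. If the debris is less dense than the organelle, it provides lift, and that lift disappears when it is detached.

This is the likely, though unproven, explanation for what happens in Acanthamoeba: proteinase K makes intact mitochondria settle at 35%/50% Percoll instead of 25%/35%. For Tetrahymena it is only a suspicion, and yours may carry little foreign membrane. But if they behave similarly, sampling at the published level would miss the bulk of them, and you might conclude that the protease had destroyed your matrix enzymes.

Give the band somewhere lower to land, and locate it with paired tubes. A reasonable pilot is 4 mL of 25% Percoll over 2 mL of 35% over 2 mL of 50%, adjusted so that there is a spare interface below the published position. Reserve an untreated portion, and digest the rest for 10 minutes at a dose that spares intermembrane-space proteins. Chill, add PMSF to 0.5 mM, wash, and spin both at about 42,000 g for an hour. Save every interface and any pellet, assay mitochondrial and contaminant markers, and check membrane integrity before settling where to collect the digested sample.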